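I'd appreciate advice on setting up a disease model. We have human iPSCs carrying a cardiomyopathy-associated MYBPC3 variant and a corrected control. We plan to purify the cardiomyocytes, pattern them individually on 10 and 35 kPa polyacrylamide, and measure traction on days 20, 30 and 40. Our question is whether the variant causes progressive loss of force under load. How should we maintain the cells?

Start from continuous lactate feeding, provided both lines tolerate it. The customary return to glucose produces larger, stronger cells on day 20 that subsequently weaken and die earlier, especially at high stiffness. That decline could mask or resemble your phenotype.

Around day 12, begin four days of purification in glucose-free RPMI 1640 supplemented with glutamine, B27 containing insulin and 4 mM sodium DL-lactate. Then simply stay in it, as the cells need no glucose recovery. For replating near day 17, include 5 µM Y-27632 and 5% KnockOut Serum Replacement for 24 hours. Refresh the medium every other day to day 40.

Mark about three times the cells you need on soft gels, and more on stiff ones. Pace at 1 Hz, confirm capture, and report retention with the geometric mean of each cell's force divided by its day 20 force.

This advice rests on limited evidence from healthy cells, and results across labs are inconsistent. Disease lines may respond differently, particularly if their mitochondria are impaired. First try both genotypes in both media, at both stiffnesses, through day 40.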